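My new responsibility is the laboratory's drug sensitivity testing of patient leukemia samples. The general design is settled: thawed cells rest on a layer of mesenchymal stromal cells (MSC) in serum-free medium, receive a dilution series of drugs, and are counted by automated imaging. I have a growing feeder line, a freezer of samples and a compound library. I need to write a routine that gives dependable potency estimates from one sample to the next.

Everything depends on the layer staying flat. My instinct would be to suspend the leukemia cells in fresh medium, but that combination can detach healthy MSC. Holes grow into dense mixed clumps, segmentation fails, and the curves stop reflecting the drugs. Can I pick out risky samples beforehand? I doubt it, since both myeloid and lymphoblastic samples do this, and aliquots from one patient can disagree. So the default has to be medium that MSC have already lived in.

Counting back from the thaw, my routine is as follows.

1. Six days before, I start extra dishes of MSC in growth medium.
2. Three days before, when they are roughly 70% confluent, I wash them with PBS and give them serum-free screening medium.
3. One day before, I plate washed MSC straight into fresh screening medium, having titrated cell numbers for unbroken coverage and distinguishable nuclei.
4. On the day, I harvest the medium from the extra dishes, centrifuge away floating MSC, and promptly suspend the leukemia cells in it without dilution.
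5. I remove nothing from the wells and gently add half their volume, so that conditioned medium makes up a third. Suspension density equals cells wanted per well divided by volume added.
6. After 24 hours I dose in the smallest practical volume, and 72 hours after that I image.

This lowers the risk without removing it. I must examine the cocultures for gaps and aggregates at dosing and at the end, and review vehicle wells for missing MSC and noisy replicates. Strong detachment means a rerun. Stroma-only wells will look fine either way.

Could the medium alter drug responses? It does not appear to, but support is modest and limited to one feeder line. I will test several samples both ways and, wherever both layers survive, expect endpoint viability and potency to differ no more than ordinary repeats.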